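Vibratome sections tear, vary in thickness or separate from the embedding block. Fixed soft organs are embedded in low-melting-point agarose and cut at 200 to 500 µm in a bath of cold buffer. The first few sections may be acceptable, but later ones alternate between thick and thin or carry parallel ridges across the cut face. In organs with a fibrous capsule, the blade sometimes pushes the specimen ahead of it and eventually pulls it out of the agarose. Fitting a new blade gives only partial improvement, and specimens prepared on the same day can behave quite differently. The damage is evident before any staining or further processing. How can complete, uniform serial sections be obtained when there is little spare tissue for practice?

The likeliest cause is movement of the specimen within poorly bonded agarose. The tissue deflects and springs back, giving alternating thicknesses, while a tough capsule catches the blade. Differences in surface wetness would explain the variation between specimens.

Watch one cut closely. Movement within the agarose indicates poor bonding, rocking of the whole block indicates poor mounting, and ridges in a blank agarose block point to the instrument or settings.

1. Fix consistently, typically overnight in 4% PFA at 4°C. Halve large organs, since an underfixed centre makes later sections worse.
2. Remove fat and loose connective tissue. Peel off the capsule if it is dispensable, or nick it where the blade will enter.
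3. Blot thoroughly, because a film of buffer prevents adhesion. Warm the tissue briefly, swirl it in molten agarose at 37 to 40°C, then embed in fresh 4% agarose, or 5 to 6% for firm organs. Chill for 30 minutes.
4. Trim to a broad block under about 1 cm tall, leaving 3 to 5 mm around the tissue. Attach it to a dry plate with a thin film of cyanoacrylate, and glue an agarose support behind it.
5. Tighten the blade holder and stage, and run the vibration calibration if available. Start at 0.1 mm/s with 1 to 1.5 mm amplitude, slowing to 0.05 mm/s through the capsule.
6. Keep the bath cold and cut at a constant thickness, preferably 300 µm or more. Collect sections into numbered wells.

If the specimen begins to lift, stop and re-embed it. Snip any trailing capsule strands with fine scissors before they pull on the section.

Should separation persist, infiltrate with 10 to 15% gelatin at 37°C, chill, and post-fix the block overnight. This bonds much better, although it adds autofluorescence and cannot be melted away. To conserve material, test the setup on blank agarose, then on a colleague's surplus organs or similarly fixed butcher's kidney.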